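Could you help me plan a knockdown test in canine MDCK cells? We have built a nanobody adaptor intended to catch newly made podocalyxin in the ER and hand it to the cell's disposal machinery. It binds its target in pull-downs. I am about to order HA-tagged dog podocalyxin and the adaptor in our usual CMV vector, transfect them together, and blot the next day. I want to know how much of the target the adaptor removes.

Change the podocalyxin order to a weaker promoter, and settle its expression before adjusting the adaptor. CMV can produce so much target that most survives despite being bound, probably because the cell's own ubiquitination and extraction factors are fully occupied. Extra adaptor cannot replace those factors, so a working design could look useless.

1. Try the spleen focus-forming virus (SFFV) U3 promoter for podocalyxin, and verify that it gives moderate expression in MDCK cells. Leave the adaptor under CMV.

2. Test roughly 50 to 500 ng of target plasmid per well of a six-well plate, equalizing total DNA with empty vector. Take the lowest dose you can measure reliably. Simply diluting a CMV plasmid may leave individual cells overloaded.

3. Only then vary the adaptor. Avoid a large excess, which can destroy proteins it would ordinarily spare.

4. Express an unrelated HA-tagged protein from the same vector as the target. Divide the podocalyxin signal with adaptor by its signal without, then divide by the equivalent ratio for this control. That gives the fraction remaining.

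5. Compare this fraction across target doses. If it drops as expression drops, the higher doses were concealing degradation, so work where it levels off. Before declaring podocalyxin resistant, include a substrate known to respond.

6. Follow newly made podocalyxin in a pulse-chase. Surface staining can stay steady while much of the new protein is destroyed.

A CMV version is still worth having for co-immunoprecipitation, because overload preserves complexes. Those complexes establish binding only.

The promoter advice rests on qualitative evidence from one effector and substrate family in HeLa cells, with saturation inferred. Treat the doses as starting points and let step 5 decide for MDCK cells. A CMV construct that passes it is fine to use.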